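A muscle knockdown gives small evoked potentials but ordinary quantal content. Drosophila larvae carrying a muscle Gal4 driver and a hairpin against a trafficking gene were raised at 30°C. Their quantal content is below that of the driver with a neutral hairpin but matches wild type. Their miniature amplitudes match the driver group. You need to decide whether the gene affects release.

**Likely cause:** The two controls are different baselines. In warm-reared larvae, the driver can make miniatures about a third smaller, and release rises by about half to compensate. Losing that increase makes quantal content look wild type while evoked potentials shrink.

**Fix:** Keep the candidate, and do not require it to differ from both controls.

1. Using larvae reared together, calculate each junction's quantal content as mean evoked amplitude over mean miniature amplitude.
2. Measure the driver's offset from wild type. The typical sizes are thinly supported and have not been established for RNAi.
3. Test the knockdown against the driver, and hairpin-only larvae against wild type. Unchanged miniatures with lower content can mean lost compensation or lower baseline release.
4. Repeat at 25°C, because heat can itself make compensation fail. Confirm that knockdown survives the weaker Gal4 activity.
5. Before calling this a homeostasis gene, confirm that a comparable receptor impairment is compensated under the same conditions, and check whether input resistance or bouton number has dropped.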